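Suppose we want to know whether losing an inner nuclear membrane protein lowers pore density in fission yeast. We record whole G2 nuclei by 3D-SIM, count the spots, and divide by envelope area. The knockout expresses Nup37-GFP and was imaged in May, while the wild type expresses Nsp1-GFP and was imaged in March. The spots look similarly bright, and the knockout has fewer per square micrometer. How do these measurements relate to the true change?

A pore becomes a spot only if it is labeled and detected. Approximately, then, measured density is D = ρ × m × e, where ρ is true density, m is the marker's factor, and e is the experiment's factor.

Dividing knockout (1) by wild type (0) gives:

D₁/D₀ = (ρ₁/ρ₀)(m₁/m₀)(e₁/e₀).

Neither brightness nor subcomplex predicts m, so two unknown ratios obscure the biology. To cancel both, image a Nup37-GFP wild type alongside the knockout, divide by that control's mean, and repeat independently. What remains estimates ρ₁/ρ₀, although merging of crowded pores can compress the difference.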